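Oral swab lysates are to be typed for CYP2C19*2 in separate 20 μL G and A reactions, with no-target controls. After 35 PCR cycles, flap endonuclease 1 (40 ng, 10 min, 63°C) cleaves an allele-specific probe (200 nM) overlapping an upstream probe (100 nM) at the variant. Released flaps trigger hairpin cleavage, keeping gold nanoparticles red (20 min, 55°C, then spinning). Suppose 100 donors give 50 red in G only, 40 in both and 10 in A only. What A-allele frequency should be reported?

Your counts translate directly into genotypes provided each tube turns red only for its own allele, so consider what else could keep the gold suspended.

After 35 cycles, each probe meets abundant amplicon even when it carries the other allele, and the hairpin step amplifies any stray cleavage. No-target controls would miss this. However, flap endonuclease needs a correctly paired overlap at the variant, and a mismatch there slows cleavage greatly. Your results also limit the problem: 50 donors left the A tube negative and 10 left the G tube negative despite having amplified DNA. Appreciable cross-cleavage would produce excess heterozygotes, yet Hardy-Weinberg proportions at this frequency predict 49 GG, 42 GA and 9 AA, almost exactly what you have. A few miscalls remain possible, but each would shift the frequency by only 0.005.

Lysate proteins, enzyme and storage additives could also coat the gold and hinder aggregation, while salt or tube walls could remove particles nonspecifically. These effects should act on both of a donor's tubes alike. Sixty donors gave one red and one negative tube, and none gave two negatives, so neither effect appears substantial.

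Assuming the controls behaved, report an A-allele (CYP2C19*2) frequency of 0.30, or 30%. The 40 heterozygotes contribute 40 A alleles and the 10 AA donors contribute 20, giving 60 of 200 chromosomes, with an approximate 95% confidence interval of 24 to 37%. No correction for cross-reaction is warranted.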